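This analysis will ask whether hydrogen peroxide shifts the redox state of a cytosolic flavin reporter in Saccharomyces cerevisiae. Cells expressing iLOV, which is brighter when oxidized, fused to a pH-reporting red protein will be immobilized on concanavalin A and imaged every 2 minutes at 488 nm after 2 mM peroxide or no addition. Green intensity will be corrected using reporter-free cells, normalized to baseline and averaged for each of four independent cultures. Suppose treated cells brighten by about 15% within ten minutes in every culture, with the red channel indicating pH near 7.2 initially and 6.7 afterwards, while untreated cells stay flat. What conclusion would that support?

Brightening is the direction I would expect from oxidation, but the cytosol also acidified by half a unit, so I need to ask whether that alone could add 15%. Unlike the GFP chromophore, the flavin in iLOV has fluorescence that is nearly independent of pH over this range. Acidification also tends to make flavin easier to reduce at a fixed ambient potential, which would dim it. Neither effect explains the rise.

The fused red protein offers an indirect route, because it could accept energy from iLOV and quench it less when protonated. To explain everything, transfer efficiency would have to fall from, for example, 25% to about 14%. That requires both substantial coupling and a large loss of acceptor absorption over half a pH unit. I can imagine a contribution, but it is a less likely explanation for the whole change.

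Peroxide could also alter cellular flavin autofluorescence, although the reporter-free correction covers that provided those cells receive the same treatment. Ten minutes is too short for much new reporter to accumulate, and the flat untreated trace argues against imaging drift.

I would conclude that peroxide shifts the cytosolic iLOV population toward its oxidized state, alongside a separate acidification from about 7.2 to 6.7. This implies that some reporter was reduced at baseline, but the 15% does not give a potential in millivolts without calibration. Imposing the same pH drop without peroxide would measure any small contribution from the red partner.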